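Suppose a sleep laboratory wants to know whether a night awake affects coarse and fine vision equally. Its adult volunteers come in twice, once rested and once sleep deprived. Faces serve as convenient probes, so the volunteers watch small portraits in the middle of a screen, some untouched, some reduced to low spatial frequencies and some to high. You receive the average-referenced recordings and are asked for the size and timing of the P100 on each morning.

Convention tells you to average everything, find the occipital bump, and measure it at O1, Oz and O2. But that bump may belong to only two of your portrait types. The high-pass response can point downward at all three electrodes, probably because fine detail adds an overlapping negativity, and it gets outvoted in the average.

So make PO7 and PO8 your planned sites throughout. Before taking any numbers, display each portrait type on each morning at all five electrodes, and map the scalp near 100 ms. Ask whether every trace has a positive peak. That alone qualifies a site. Laboratories do not all see the reversal, which is why you must look yourself.

Should the high-pass peak come first or last? Should it be biggest or smallest? There is no agreed answer. Begin with 60 to 140 ms, and stretch that window for all conditions if any peak crowds its boundary. Take each volunteer's tallest local maximum per condition and electrode, note absences, and check that it precedes the N170. Only then test sleep, spatial frequency and hemisphere.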